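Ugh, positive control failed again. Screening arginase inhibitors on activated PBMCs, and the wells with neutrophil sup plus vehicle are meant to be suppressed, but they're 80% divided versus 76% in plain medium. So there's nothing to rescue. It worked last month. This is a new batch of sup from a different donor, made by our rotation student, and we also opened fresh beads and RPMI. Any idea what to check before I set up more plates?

The new sup is the likeliest culprit, either harvested too early or containing too little arginase. Ask your student first about incubation time and cell density. Unstimulated neutrophils need roughly 48 to 72 hours at a few million per ml to deplete even low-arginine medium, and sup taken within a day can boost proliferation instead. Donors also vary, and healthy neutrophils release more when they degranulate or die, so compare any stimulation or lysis, and storage, with last month's.

Next, check the RPMI label. Standard RPMI has about 1 mM arginine, so if you previously used a low-arginine version, that alone could explain it. Check too that any preincubation of sup with medium wasn't skipped, since T cells can get going before arginine runs out. The beads are less likely, but stronger stimulation can mask suppression, so confirm the ratio.

The quickest check is a same-day urea assay on old and new sup, with a no-substrate blank for each. Much lower activity points to the batch, but high activity doesn't clear it, so measure the remaining arginine too. Then run one small plate comparing old sup, new sup and plain medium, crossed with old and new RPMI and beads if you have leftovers. Include unstimulated cells and sup without vehicle. If only the new sup fails, remake it, comparing 48 and 72 hour harvests. If both fail, see which old reagent restores suppression.

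For the screen, I'd pool sup or neutrophil sonicate from several donors, freeze single-use aliquots at minus 80, and use the lowest dose giving about 70 to 80% suppression, with nor-NOHA as the rescue control. Add inhibitors before conditioning or preincubation, since they can't restore arginine already lost. If batches remain unreliable, switch to recombinant human arginase 1.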